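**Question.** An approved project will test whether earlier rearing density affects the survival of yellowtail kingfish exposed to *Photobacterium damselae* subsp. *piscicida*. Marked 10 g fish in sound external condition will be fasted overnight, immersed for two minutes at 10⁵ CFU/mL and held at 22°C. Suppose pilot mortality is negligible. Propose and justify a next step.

**Model answer.** The treatment must pass an intact boundary before it can act. Where passage is poor, susceptibility is underestimated. Thus brain vessels enclosed by other cells can look absent in stained sections, possibly because antibodies are shut out.

Here, skin and mucus probably hold back the bacteria, so all groups could survive well and rearing density be wrongly judged irrelevant.

More bacteria are unlikely to help, since briefly bathed, intact kingfish show low, variable mortality even at 10⁷ CFU/mL. Limited evidence indicates that wounding makes mortality dose-dependent, although it bypasses any differences in skin defenses. With approval, give each anesthetized fish a 1–2 mm tail cut just before immersion, and pilot 10⁴–10⁷ CFU/mL for 60–80% mortality in the reference group. As transmission to uninjured fish is rare, distribute the marked groups equally among shared tanks, but keep cut, sterile-bath controls in both shared and separate water, since cut fish may catch the infection more easily.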